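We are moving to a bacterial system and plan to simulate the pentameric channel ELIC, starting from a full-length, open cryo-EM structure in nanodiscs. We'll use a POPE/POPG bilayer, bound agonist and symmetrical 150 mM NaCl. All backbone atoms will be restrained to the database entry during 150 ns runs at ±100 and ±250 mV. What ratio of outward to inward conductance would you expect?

A ratio like that reflects everything an ion passes through, and your setup treats every part of one experimental conformation as its working shape. Where a flexible entrance happens to be captured narrow, restraining it turns that accident into a lasting barrier. The space behind it then empties faster than it refills whenever flow is drawn from that side.

For ELIC, that space is the extracellular vestibule. If it refills poorly, inward current will suffer and your ratio will be inflated, so you could credit the protein with rectification that the restraints created. A pentameric channel that really conducts equally both ways can appear to favour outward flow nearly fourfold. ELIC really has a ratio near one, but its open cryo-EM model can have just such narrow entrances, so your setup may well give a ratio near four.

Still, an open pore tells you little about the entrances, so check them by relaxing first. Run around four independent microsecond trajectories with the field off and the backbone free, keeping the agonist loosely tethered. Watch the apical opening, side fenestrations and pore hydration. From the settled portions, choose two or more typical, still-open frames before measuring any current. If the pore always collapses, holding only the pore during relaxation is a sensible but untested fallback. Then restrain each backbone to its chosen frame at 5 kcal/mol/Å², run your voltages, and compare both slopes and their ratio with those of the database structure.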